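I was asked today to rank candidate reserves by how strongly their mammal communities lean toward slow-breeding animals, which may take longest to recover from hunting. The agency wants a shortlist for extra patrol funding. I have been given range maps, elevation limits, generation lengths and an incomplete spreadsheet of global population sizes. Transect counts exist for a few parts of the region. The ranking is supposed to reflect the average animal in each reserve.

Most people would begin by dividing each population by its range area and weighting generation length by that density. But a range-wide figure can badly misstate local numbers, and my shortlist would inherit the error. Omitting abundance creates bias only insofar as it covaries with generation length.

I will therefore start with one vote per species. After clipping ranges by elevation on an equal-area grid, I will calculate Σlog(generation length)/S for each cell's S species, including those without population figures, then average the cells within each reserve.

The support for this is mainly from winter birds, and slow-breeding mammals could well be consistently rarer. I need to correlate log abundance with the trait within each surveyed site. At widely spaced, held-out sites, I will also regress mapped values on means weighted by effort-corrected counts. Density weights get used only if they improve that validation, judged by R² and slope on identical species sets.

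The map will probably flatten real differences, so I will flag close rankings for fieldwork before money is allocated.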